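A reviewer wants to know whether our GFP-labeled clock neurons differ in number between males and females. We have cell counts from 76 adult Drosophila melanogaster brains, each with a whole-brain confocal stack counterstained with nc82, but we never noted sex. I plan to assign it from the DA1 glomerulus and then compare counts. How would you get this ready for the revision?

Assign sex from the protocerebrum, because mistakes from DA1 alone would blur any real difference in counts. Hide the GFP and inspect raw nc82 slices for male enlargement of the arch above the central complex, the ring encircling the mushroom body peduncle, and their lateral junction. Then check the pars intercerebralis region. Learn these on separate brains of known sex, and verify your calls blind on fresh ones. With good preparations, expect close to 100% accuracy. Lock in the 76 labels before comparing counts, and report the difference with its confidence interval.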